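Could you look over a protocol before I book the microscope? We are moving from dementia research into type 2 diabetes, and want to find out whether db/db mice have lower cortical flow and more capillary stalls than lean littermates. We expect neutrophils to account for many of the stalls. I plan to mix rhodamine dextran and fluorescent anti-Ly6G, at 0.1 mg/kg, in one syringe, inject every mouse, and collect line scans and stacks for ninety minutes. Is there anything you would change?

Use two syringes, and give the antibody last. In amyloid mice, even that non-depleting dose can improve flow without a detectable change in wild-types, probably because it weakens neutrophil adhesion. If neutrophils plug capillaries in your diabetic mice, labelling could erase part of the difference you want to measure, however equally you dose. The evidence is sparse and inconsistent across labs, and its extension to diabetes needs testing, so build that test in.

1. Inject dextran alone. Record resting flow and score stalls as dark cells that stay still in the bright plasma. Use these data for your main comparison.
2. Randomise mice within each genotype to anti-Ly6G or an isotype control.
3. Revisit the same vessels throughout the ninety minutes, using the isotype groups to account for drift.
4. Test the genotype-by-treatment interaction, with the mouse as the replicate. A larger antibody-evoked rise in db/db mice would mean that labelling hides some of their deficit.
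5. Use the fluorescence to identify stalled neutrophils, noting that their number and dwell time may already be reduced.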